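Anyone mapping brain blood flow by MRI would naturally assume that cerebrospinal fluid carries none of the labelled blood water. But it does carry some, and a model forbidding this hands the signal to nearby grey matter, whose flow comes out too high.

Likewise, a biologist might trust a quickly clustered cell family tree and adjust only its dates. Growth can then be badly overestimated, possibly because wrongly placed cells drag divisions earlier. Each analyst declares something settled, and another quantity pays for it.

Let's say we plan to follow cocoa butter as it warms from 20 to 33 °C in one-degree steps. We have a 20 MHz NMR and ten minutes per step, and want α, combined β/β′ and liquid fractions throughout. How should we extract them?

We too must declare what each contributor looks like, and the amounts will absorb our mistakes. Describe β/β′ with one damped sinc, and its unmatched signal probably lands in the α Gaussian, our grey matter. We might announce a transformation that never happens.

So avoid one function per phase, which can make nonexistent α outweigh β/β′ in partly melted fat. Collect 100 µs of free induction decay and then CPMG echoes. Our shapes stay constrained, but instead of trusting one per phase, we offer many and fit their non-negative amplitudes. Allow α only 11–13 µs Gaussians. Give β/β′ a spread of sincs and 17–45 µs exponentials, semisolid 50 µs–2 ms, and liquid the slower decays. Then check a few temperatures by diffraction.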